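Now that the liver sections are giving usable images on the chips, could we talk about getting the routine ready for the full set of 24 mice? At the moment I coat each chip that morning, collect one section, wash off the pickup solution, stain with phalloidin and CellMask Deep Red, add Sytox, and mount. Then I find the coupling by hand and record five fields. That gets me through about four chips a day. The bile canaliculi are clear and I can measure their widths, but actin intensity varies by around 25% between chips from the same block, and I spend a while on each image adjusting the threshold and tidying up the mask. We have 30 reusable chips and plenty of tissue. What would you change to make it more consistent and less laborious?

First I'd take CellMask off the actin chips. With phalloidin it can leave dense bright spots of actin label on the waveguide, which inflate intensities and may be what you're tidying out of the masks. Check by staining neighbouring sections with and without it on separate chips and looking for spots at identical settings. Exclude any from existing images.

Then batch the preparation and automate the analysis, keeping canalicular width as the main readout. Much of the 25% spread may remain, since coupling and waveguide losses differ between chips.

Coat chips together the day before, put two or three sections on each, and stain eight at a time from one phalloidin and Sytox master mix with fixed timings, checking the mix once against sequential staining. Three batches cover 24 mice and leave six chips for a reference block in each batch and repeats. Spread the experimental groups across batches. If you need membranes, stain adjacent sections in a separate round.

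A chip holder with a fixed stop and saved stage positions should shorten coupling, and a piezo scan can maximise the signal. Keep exposure, mode averaging and distance from the input edge constant, and choose your five fields by a set rule.

For masks, subtract background, normalise each image and apply one automatic threshold and size filter in a Fiji macro. If that still needs tidying, train ilastik on your corrected masks. Measure widths from intensity profiles at half maximum, which is insensitive to brightness. Validate against about 20 manual images, then lock the settings and analyse blind, with the mouse as the replicate.

If actin amount matters, use the canalicular to cytoplasmic ratio, or measure neighbouring sections by confocal.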